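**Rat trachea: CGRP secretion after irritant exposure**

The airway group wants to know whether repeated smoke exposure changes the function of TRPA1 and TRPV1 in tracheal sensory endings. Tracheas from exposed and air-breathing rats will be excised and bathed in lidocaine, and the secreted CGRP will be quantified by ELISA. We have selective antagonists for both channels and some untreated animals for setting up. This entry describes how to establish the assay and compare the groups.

The customary setup uses whichever concentration gives a big signal, often a clinical solution, but signal size does not show what caused the release. In mouse sciatic nerve, 10 mM lidocaine works almost wholly through these channels, and losing either removes upwards of 90% of the response. At 30 mM, normal release declines and a channel-independent process, partly using stored calcium, makes even knockouts resemble controls. Those values are not established for rat trachea, so calibrate first.

1. Prepare carbogenated synthetic interstitial fluid (SIF) with 1.5 mM calcium, because the intended response relies on calcium entry.
2. Start at 10 mM, using 2.71 mg/mL anhydrous lidocaine hydrochloride or 2.89 mg/mL monohydrate, with a lower and a higher concentration alongside. Adjust each to pH 7.4, since acidity is itself a stimulus. Avoid neat 1% and 2% products, which are about 37 and 74 mM.
3. Equilibrate untreated tissue for 30 minutes at 32°C to let dissection-related release subside.
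4. Pass it through SIF, SIF, lidocaine and SIF for five minutes each at 32°C. Take a new preparation for every challenge to avoid desensitisation.
5. Measure CGRP and deduct the second sample from the third, which isolates the evoked amount.
6. Repeat each concentration with both antagonists present, and separately in calcium-free SIF. Release that survives blockade may bypass the channels, and release without external calcium suggests a source other than influx.
7. Select a concentration whose response is clearly measurable and nearly eliminated by both controls, even if another yields more CGRP. This choice determines whether the exposure experiment can be interpreted. If none qualifies, change the agonist.
8. Test exposed and control rats at that concentration and apply a Mann–Whitney test. Do not assign a deficit to one channel without further work, since their contributions may overlap as they do in mouse nerve.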